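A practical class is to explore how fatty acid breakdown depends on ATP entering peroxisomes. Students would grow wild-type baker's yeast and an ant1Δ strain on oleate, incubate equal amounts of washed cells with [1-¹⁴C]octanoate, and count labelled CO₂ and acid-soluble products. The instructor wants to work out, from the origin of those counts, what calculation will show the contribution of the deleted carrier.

Ant1p brings ATP into peroxisomes, ATP allows octanoate to be activated, and oxidation then sends the label into CO₂ and acid-soluble products. Deleting ANT1 therefore lowers their sum. Oleate growth masks a transporter's effect when human ABCD2 or ABCD3 is tested in ant1Δ pxa1Δ pxa2Δ cells, which calls for ethanol. This class is detecting Ant1p by deletion, for which oleate works well. Grow both strains on oleate as intended, sum the two fractions for each, and report the fractional loss of oxidation as 1 − (mutant total / wild-type total).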